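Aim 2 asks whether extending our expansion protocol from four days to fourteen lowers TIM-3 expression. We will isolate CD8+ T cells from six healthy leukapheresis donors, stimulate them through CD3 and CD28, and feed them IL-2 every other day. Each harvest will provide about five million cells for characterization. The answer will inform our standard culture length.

Most laboratories would simply add TIM-3 to their surface panel. That could show a decrease despite rising protein content, since intracellular stores can dominate by day 14.

Our analysis will instead have two endpoints. Duplicate samples will undergo surface labeling, fixation and permeabilization, after which one receives buffer (surface) and the other a second dose of the same antibody (total). Each endpoint is the donor's day 14 to day 4 ratio of background-corrected medians. We will claim reduced expression only if the total falls and immunoblotting agrees, as this flow adaptation is not yet validated.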